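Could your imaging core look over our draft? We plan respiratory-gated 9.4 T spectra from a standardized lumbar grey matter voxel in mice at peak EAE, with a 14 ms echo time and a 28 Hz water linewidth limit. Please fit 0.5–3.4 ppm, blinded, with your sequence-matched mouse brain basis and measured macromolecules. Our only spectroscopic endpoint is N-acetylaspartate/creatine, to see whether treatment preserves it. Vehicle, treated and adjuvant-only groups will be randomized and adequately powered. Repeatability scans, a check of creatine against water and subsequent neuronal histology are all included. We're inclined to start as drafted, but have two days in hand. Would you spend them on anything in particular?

Gating, the linewidth limit and repeatability scans address the usual difficulties of a small, moving cord voxel. Creatine could change with inflammation, but your water comparison examines that, allowing for oedema, and histology gives an independent view of neuronal loss.

What remains is our basis. It matches your sequence, but does brain match inflamed lumbar cord?

The metabolite shapes should transfer, although their proportions will not. Cord is relatively rich in N-acetylaspartylglutamate, whose main peak lies about 0.03 ppm from N-acetylaspartate. That is roughly 12 Hz at 9.4 T, well inside your permitted linewidth. The fit may trade one for the other as lines broaden, so their sum is the defensible measurement.

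The measured macromolecules concern me more, because they impose the shape of a brain background. At 14 ms, broad signals contribute substantially near 2.0 ppm, directly beneath your numerator. At peak EAE, infiltrating cells and myelin breakdown may add mobile lipid and protein signals there. A template that can only scale as a whole may assign some of that excess to N-acetylaspartate, or overscale to fit lipid elsewhere and subtract too much.

Would the groups share that error? Not necessarily, since adjuvant-only animals should lack the lesions and an effective treatment may reduce them. A difference in inflammation could therefore mimic or conceal preservation. Randomization cannot remove this, a stable bias can be highly repeatable, and histology could not repair the spectra afterwards. I cannot tell how large the risk is from the draft.

I would spend the two days setting up a metabolite-nulled acquisition in the cord voxel, to be run on a few animals from each group during their scheduled scans. If those backgrounds match ours after residual metabolites are removed, we will keep the brain template. If they differ, we will fit with the cord backgrounds and separately adjustable lipid components, using coded groups to preserve blinding. Also prespecify the numerator as N-acetylaspartate plus N-acetylaspartylglutamate, then start on schedule.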